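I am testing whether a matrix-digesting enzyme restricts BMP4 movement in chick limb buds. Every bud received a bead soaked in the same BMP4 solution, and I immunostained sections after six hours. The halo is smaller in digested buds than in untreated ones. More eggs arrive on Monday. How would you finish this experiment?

Use those eggs for one-, two- and six-hour samples of both groups. Digested tissue might exhaust its bead sooner, leaving a small halo even after extensive early spread. Whether BMP4 behaves this way needs checking.

Quantify a narrow strip just inside every bead's rim, using identical, unsaturated settings and subtracting blank-bead signal. Attribute halo differences to the tissue only while rim signals agree. If they diverge, report that and use the earlier, matched samples. Avoid dividing halos by final rim intensity, since they also reflect what the bead supplied earlier.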